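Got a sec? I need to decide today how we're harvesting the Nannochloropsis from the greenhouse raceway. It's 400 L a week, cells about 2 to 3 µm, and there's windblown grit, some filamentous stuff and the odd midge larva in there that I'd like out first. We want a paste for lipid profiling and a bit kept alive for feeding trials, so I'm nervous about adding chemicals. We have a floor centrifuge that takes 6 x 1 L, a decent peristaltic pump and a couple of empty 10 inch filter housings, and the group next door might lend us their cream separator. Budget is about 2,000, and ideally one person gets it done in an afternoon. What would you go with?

I'd borrow the cream separator. It's a small disc-stack centrifuge and can harvest Nannochloropsis without chemicals. Your floor centrifuge would need nearly 70 runs.

Draw from above the raceway floor through a 200 µm mesh bag, then pump through your housings fitted with washable screens of about 100 and 25 to 50 µm. Avoid fine depth cartridges, which clog and hold algae. Even 20 µm spun or pleated ones can trap 1 µm cells in their fibres and may well hold yours, so check optical density before and after whatever you fit. Screens and tubing should cost a few hundred at most.

Trial 20 L first, starting around 1 L per minute, and compare the optical density of feed and outflow. Increase flow while recovery stays around 80 to 90%. You need about 100 L an hour to finish in an afternoon. Paste collects inside the bowl, so stop and scrape when the outflow turns greener, and wash promptly if it's seawater.

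Finish the paste in the floor centrifuge at about 4,000 to 5,000 g for 15 minutes at 4 °C, then freeze at -80 °C straight away to limit lipid breakdown. Rinse with isotonic ammonium formate if you need dry weights. For live feed, spin a few litres separately at about 3,000 g, resuspend in clean medium, refrigerate and use within the week.

If the separator is unavailable or too slow, use a 0.2 µm hollow-fibre crossflow module with several square metres of area to reach 10 to 20 L, then centrifuge. Check your pump meets its recirculation requirement before buying.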